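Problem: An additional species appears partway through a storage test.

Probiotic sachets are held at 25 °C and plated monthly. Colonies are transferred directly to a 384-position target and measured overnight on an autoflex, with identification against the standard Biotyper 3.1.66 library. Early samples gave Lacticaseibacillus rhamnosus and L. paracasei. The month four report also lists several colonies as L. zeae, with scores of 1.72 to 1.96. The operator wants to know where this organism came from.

Every L. zeae score lies between 1.7 and 2.0. For directly spotted probiotic colonies searched against this library, that combination most likely means L. rhamnosus, so there may be no new organism. L. rhamnosus can miss its own entries despite having thirteen, even when neighboring spots match them. Suspecting L. casei because it is closely related and has just one entry usually wastes the first test.

To resolve the calls, proceed as follows.

1. Review the ranked matches and respot the affected isolates with 70% formic acid.
2. Run an L. rhamnosus PCR known not to amplify L. zeae or L. casei. Include L. rhamnosus as the positive control, with both of those species and L. paracasei as negatives.
3. Verify positives by an independent assay before correcting the monthly counts.
4. Take negatives with amplifiable DNA through L. casei and L. paracasei assays, then housekeeping gene or genome sequencing.

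This pattern has limited supporting evidence and no proven cause. Recheck it by PCR if you change libraries or adopt full protein extraction.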